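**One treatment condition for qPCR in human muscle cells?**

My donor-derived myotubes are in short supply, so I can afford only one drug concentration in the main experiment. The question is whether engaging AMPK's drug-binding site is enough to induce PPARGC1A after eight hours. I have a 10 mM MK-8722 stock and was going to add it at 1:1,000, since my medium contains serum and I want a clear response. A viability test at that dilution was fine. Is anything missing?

**Best answer:** Lower the dose. Your dilution gives 10 µM, where MK-8722 can interfere with mitochondrial ATP production without killing anything. The resulting AMP activates AMPK too, so induction would not show that engaging the drug site is enough. Even a few micromolar can bring in substantial AMP signalling. Knocking out AMPK would leave the ambiguity intact, since either explanation needs the kinase.

Spend a few wells on a pilot if you possibly can. Cover roughly 0.1 to 10 µM, alongside DMSO and a phenformin control for energy stress. Keep the serum, differentiation stage and eight-hour exposure identical to the real experiment. Don't work from a purified-enzyme EC50, as those can be up to a thousandfold apart depending on the assay.

Probe the lysates for phosphorylated ACC, raptor and AMPK Thr172. **Go with the first dose on the way up that gives strong ACC and raptor signals while Thr172 still resembles DMSO.** Going higher tends to buy little substrate phosphorylation and more risk of stress.

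If you have no wells to spare, settle on about 1 µM. Mix 5 µL of stock with 45 µL of DMSO, then dilute that 1:1,000 into medium. Match the 0.1% DMSO in your controls. Serum may bind some drug, but that is no basis for a blind tenfold increase.

Should Thr172 rise at your working dose, investigate it. It could reflect stress or simply the drug protecting the site from phosphatases. A direct response should persist in cells expressing AMP-insensitive γ1 R299G, while an AMP-driven one should fade relative to wild-type γ1. With scarce donor cells, it may be easier to measure oxygen consumption or calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP), although active AMPK can mask modest ATP depletion.

Treat 1 µM as a starting estimate. The respiration evidence is sparse, short-term and serum-free, and it does not cover gene expression.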